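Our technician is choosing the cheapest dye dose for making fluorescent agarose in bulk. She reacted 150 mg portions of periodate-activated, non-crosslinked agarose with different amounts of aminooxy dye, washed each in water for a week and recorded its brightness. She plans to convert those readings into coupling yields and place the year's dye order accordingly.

These portions were washed only in water, which can leave much of their dye unbound, so her yields could count leftovers as product. She should dissolve each completely in 20 mL DMSO, add acetone until precipitation stops and soak the solid overnight in 200 mL acetone before rinsing and drying.

However clean the rinses look, she should then photobleach spots in recast gels and watch for about 500 seconds, extending one run to 1–2 hours. Returning fluorescence means purifying again. Once the spots stay dark, new brightness readings can guide the order.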